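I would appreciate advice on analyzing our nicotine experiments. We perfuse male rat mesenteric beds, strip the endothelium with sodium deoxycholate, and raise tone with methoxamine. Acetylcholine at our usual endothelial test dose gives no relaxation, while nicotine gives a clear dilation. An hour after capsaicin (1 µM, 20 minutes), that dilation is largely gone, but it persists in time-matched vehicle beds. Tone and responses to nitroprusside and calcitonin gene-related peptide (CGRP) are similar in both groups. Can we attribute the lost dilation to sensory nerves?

Your beds had no working endothelium before they ever met capsaicin, and nicotine dilated them anyway. That makes the usual interpretation sound.

Capsaicin pretreatment can mislead in intact vessels, where the CGRP it releases can suppress endothelial nitric oxide production while prostanoids keep acetylcholine relaxation looking normal. An endothelial dilator may then be mistaken for a neural one. Your nicotine response had no endothelial component to lose, so you do not need extra experiments to isolate one.

Go ahead with the standard analysis. Express each nicotine response as a percentage of the methoxamine-induced pressure rise, subtract the mean after capsaicin from the mean after vehicle, and give a confidence interval with each rat as one observation. Show the vehicle data to address rundown and fading responses to repeated nicotine. Include the nitroprusside and CGRP responses, which establish that the muscle can still relax and respond to the sensory transmitter.

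You can then report that nicotine dilation in endothelium-denuded mesentery depends largely on capsaicin-sensitive sensory nerves.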